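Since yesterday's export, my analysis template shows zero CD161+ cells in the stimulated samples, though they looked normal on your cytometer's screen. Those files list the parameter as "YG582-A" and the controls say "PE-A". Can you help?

The name mismatch is almost certainly the cause. Your template's CD161 gate looks for "PE-A", which the stimulated files don't contain. "YG582-A" is the usual PE detector named by laser and filter, so your data should be intact.

1. Open one stimulated file outside the template and plot YG582-A against side scatter. If the CD161+ population is there, you have confirmed the problem.
2. Compare the detector voltage, cytometer configuration and acquisition date in the keywords of one stimulated file and one control. This tells you whether only the label changed.
3. If the settings match, work on copies and rename the parameter to "PE-A", for example with flowCore in R. Change the parameter name ($PnN), since editing the stain label ($PnS) usually won't be enough. For just a few files, it is quicker to duplicate the template and redraw the gate on YG582-A with the same boundaries and scaling.
4. Make sure the compensation matrix uses the matching name and is still applied, and check whether other channels were renamed too.

If the settings differ, use compensation and gating controls acquired under the same settings as the stimulated samples. If YG582-A is empty even outside the template, export again from the original experiment with all parameters selected, ideally with controls and stimulated samples in one batch.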